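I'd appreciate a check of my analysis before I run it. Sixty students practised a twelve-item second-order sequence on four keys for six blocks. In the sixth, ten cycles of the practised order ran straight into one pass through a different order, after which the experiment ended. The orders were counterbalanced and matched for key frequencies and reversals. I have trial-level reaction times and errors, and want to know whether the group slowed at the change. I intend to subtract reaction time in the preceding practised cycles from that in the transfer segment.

Your subtraction suits this design. Pooling transfer trials causes trouble when the replacement order repeats many times. Participants start adapting within two or three repetitions, so later responses dilute the initial slowing. A subsequent return to the practised order can also inflate the baseline while they readjust.

Your students saw the different order once, and then stopped. There are no later repetitions to dilute the cost and no return trials in the baseline. Go ahead as follows.

1. Remove error trials, applying any other exclusion rules equally to both conditions. Leave out the first two trials of block six and of the transfer segment, since a second-order sequence needs two preceding items to specify the next.
2. For each student, take the median correct reaction time over the practised cycles of block six. These lead directly into transfer, with no intervening rest.
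3. Take the median of all that student's remaining transfer trials. There will be at most ten.
4. Calculate **transfer cost = transfer median − practised median**. Positive values indicate slowing.
5. Report the group's mean cost with a 95% confidence interval. A paired t test on the two medians is suitable if the differences are reasonably symmetric and have no extreme outliers.
6. Compare error rates across the same segments, since some students may have kept up their speed by sacrificing accuracy. Report how many usable transfer trials remained.

With so few transfer trials, each person's score will be noisy. Averaging over sixty students helps with your group question, but you would need to check split-half reliability before ranking individuals or correlating their costs with other measures.

Describe the result as the slowing produced by changing the order. It is not a pure measure of sequence knowledge, because a change can slow responses whether or not the person anticipated the target correctly.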